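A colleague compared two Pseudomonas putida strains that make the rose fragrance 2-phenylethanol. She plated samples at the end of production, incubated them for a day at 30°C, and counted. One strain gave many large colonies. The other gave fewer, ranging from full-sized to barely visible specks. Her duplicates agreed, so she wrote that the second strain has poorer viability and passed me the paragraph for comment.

The specks beside full-sized colonies suggest that cells are resuming growth at different times, with more still invisible. Product-stressed cells can take about five days to appear, so her single reading confuses slow recovery with death. The second strain might even prove the hardier one.

She should keep both sets of plates from drying and mark new colonies daily for five days or more, stopping once each has been unchanged for two days. That also tests the timing, which is uncertain for this species. She should then rank viability by the final totals.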